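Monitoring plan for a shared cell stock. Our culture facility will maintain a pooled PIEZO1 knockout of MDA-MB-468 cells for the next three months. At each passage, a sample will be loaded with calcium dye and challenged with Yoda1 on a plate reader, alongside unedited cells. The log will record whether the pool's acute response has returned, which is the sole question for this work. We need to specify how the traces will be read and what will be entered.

The calcium assay is sufficient for this purpose and will be used in the ordinary way.

It would fall short if a flat trace were used to attribute a slower effect to PIEZO1. In pooled knockouts of this line in 0.5% serum, Yoda1's vimentin and E-cadherin protein changes are only partly reversed even though the calcium rise is gone. Slow effects often do disappear with the channel, and labs differ in what they find, so anyone making such a claim has to test that endpoint in their own cells. This log attributes nothing downstream. It asks about the acute response, which is the very thing the reader measures.

Each passage will be handled as follows.

1. Seed the pool and unedited cells on one plate, and load them with dye under identical conditions.
2. Record a baseline, then add Yoda1 or vehicle to separate wells of each population. Keep the dose, recording period and instrument settings constant between passages.
3. Express each trace relative to its baseline, and compare Yoda1 wells with vehicle wells within each population.
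4. Confirm that the unedited cells respond. If they do not, the run says nothing about the pool and will be repeated.
5. If the unedited cells respond and the pool is indistinguishable from its vehicle wells, enter "No acute Yoda1 response detected", together with the dose and passage number.
6. If the pool rises above its vehicle wells, enter "Acute Yoda1 response detected", with its size relative to the unedited cells on that plate.

The entries will be kept in passage order so that a gradual return is easy to see. Western blots, multi-day treatments and null clones would address questions that this plan does not ask. The facility will run the calcium plate at every split and complete the log from that result alone.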